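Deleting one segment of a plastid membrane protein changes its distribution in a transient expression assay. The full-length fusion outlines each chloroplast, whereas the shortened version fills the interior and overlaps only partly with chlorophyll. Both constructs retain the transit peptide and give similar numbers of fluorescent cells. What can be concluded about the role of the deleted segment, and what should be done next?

The segment is needed for normal accumulation at the chloroplast periphery, probably the envelope, but appears dispensable for import. It most likely acts as a membrane anchor or sorting signal, without which the protein is released into the stroma. That fits the partial overlap with chlorophyll. The result does not show that the segment is sufficient, and the deletion could instead disrupt folding or binding to a partner. Similar numbers of fluorescent cells say little about protein level or integrity.

Start with an immunoblot against the tag, because a cleaved fluorophore in the stroma would look the same. Then image both constructs with stromal and envelope markers, comparing dim cells of similar brightness, since excess envelope protein can distort membranes. If these are protoplasts kept in darkness, the stroma may not be the final destination, because thylakoid delivery of some proteins stalls without light. Compare plates kept for 12 hours in light and darkness, and see whether the shortened protein moves onto chlorophyll while the stromal marker does not.

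Next, isolate intact chloroplasts and separate soluble and membrane fractions. Extract the membranes with 0.1 M sodium carbonate for 30 minutes on ice to distinguish integral from peripheral protein. Thermolysin protection in intact chloroplasts, with a detergent control, will confirm import.

To test sufficiency, place the segment with a few flanking residues between a stromal transit peptide and the fluorophore. A rim with carbonate resistance would support an autonomous envelope anchor. If that fails, use smaller deletions or substitutions in the full-length protein to find which features matter.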